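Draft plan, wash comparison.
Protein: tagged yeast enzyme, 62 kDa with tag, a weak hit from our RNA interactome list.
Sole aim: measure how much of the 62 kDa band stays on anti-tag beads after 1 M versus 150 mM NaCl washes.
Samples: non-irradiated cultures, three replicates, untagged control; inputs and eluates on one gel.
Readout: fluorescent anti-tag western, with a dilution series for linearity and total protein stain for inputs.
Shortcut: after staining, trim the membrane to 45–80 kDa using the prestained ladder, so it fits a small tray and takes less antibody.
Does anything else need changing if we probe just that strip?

Trimming discards everything above 80 kDa and below 45 kDa, so it matters only if the measurement needs something in those regions. For a candidate RNA-binding protein, the obvious possibility is a covalent protein–RNA adduct migrating above the free protein. These cultures are not irradiated, however, and noncovalently bound RNA will come off in denaturing sample buffer. Proteolytic fragments could also fall outside the strip, but the quantity sought is the intact 62 kDa band, to which they would not contribute on a whole membrane either.

The dyes on a prestained ladder alter its migration, making the cutting positions approximate. Margins of 17 kDa below and 18 kDa above the target comfortably exceed the usual error of a few kilodaltons.

The beads can shed antibody during elution as well as releasing the enzyme. Any heavy chain would run near 50 kDa, inside the strip, and might be recognized by the secondary antibody. It normally resolves from 62 kDa, and the untagged control will reveal it or any other background at the target position. Cutting the membrane does not change that separation.

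Besides removing associated molecules, 1 M NaCl may weaken the interaction between tag and antibody. That loss is part of what is being measured, since the aim is simply retention on the beads. Residual salt can broaden a lane or shift it slightly, but not by enough to move the band out of so wide a window.

The total protein stain comes before the cut, so whole input lanes remain available for normalization at that step. A smaller antibody volume could in principle limit the signal from strong bands, but the membrane area shrinks along with it, and the dilution series would expose any resulting nonlinearity. Inputs and eluates share one gel, so they also share the transfer and incubation conditions.

Nothing required for the comparison lies outside 45–80 kDa. Probing just that strip is sound, and no other change is needed.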